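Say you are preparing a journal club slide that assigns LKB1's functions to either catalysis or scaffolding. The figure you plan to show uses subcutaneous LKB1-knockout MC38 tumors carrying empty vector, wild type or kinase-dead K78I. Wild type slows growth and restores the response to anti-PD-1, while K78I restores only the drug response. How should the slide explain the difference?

**Symptom:** K78I behaves like a null for growth but like wild type under treatment.

**What goes wrong:** It is tempting to file the drug response under scaffolding. However, K78I is reported to have roughly a tenth of normal activity, and failing to slow growth does not make it inactive. Its transcriptional effects rely on that remaining activity: K78I cells lie nearer wild type, and cells with inactive D194A lie nearer the knockout. The drug response might need less activity than growth suppression, though nobody has demonstrated this.

**Test:** Look for a D194A arm alongside the other three, with equal LKB1 protein in the expressing lines. Restored sensitivity with both mutants would support kinase independence. Sensitivity with K78I alone would point toward residual catalysis, once D194A is confirmed to localize and bind its partners normally.

**Remedy:** If that arm is absent, label the slide "A partly active LKB1 allele restores anti-PD-1 sensitivity but not growth suppression," and propose the D194A tumors as the next experiment.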